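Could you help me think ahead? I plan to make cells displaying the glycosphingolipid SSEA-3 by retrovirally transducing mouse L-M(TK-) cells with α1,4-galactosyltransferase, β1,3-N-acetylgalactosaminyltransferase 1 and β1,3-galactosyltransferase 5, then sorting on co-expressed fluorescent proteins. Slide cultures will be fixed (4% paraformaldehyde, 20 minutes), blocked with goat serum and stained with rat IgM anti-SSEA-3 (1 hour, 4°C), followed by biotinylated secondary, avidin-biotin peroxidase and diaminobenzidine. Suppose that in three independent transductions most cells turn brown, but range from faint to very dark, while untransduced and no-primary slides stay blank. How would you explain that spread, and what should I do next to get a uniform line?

The brown deposit reports peroxidase held wherever the IgM has bound, so it reflects accessible epitope, amplified nonlinearly. Without new epitope, transduced cells should resemble untransduced ones. The blank controls make endogenous peroxidase, biotin and secondary antibody binding poor explanations.

One possibility is that the antibody sees similar sugars on glycoproteins. To change the interpretation, these would have to appear only after transduction and supply much of the signal. However, the antibody recognizes a globo-series structure, and these enzymes form the established route from lactosylceramide through Gb3 and Gb4 to SSEA-3. A minor protein contribution is possible, but dominance is unlikely. Loss of staining after chloroform/methanol extraction would confirm this if chemical identity is needed.

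Staining could also create unevenness, since paraformaldehyde does not immobilize glycolipids well and antibodies can cluster them. Yet no solvent or detergent step is described before staining, and cold incubation limits movement. Clustering would mainly produce speckling within cells, and uneven reagent access would produce regional gradients. Neither readily explains faint and dark neighbours across three transductions.

Such differences are expected from a retroviral pool. Each cell has its own integration sites and copy numbers, and output depends on the balance of three sequential enzymes and their precursor supply. A fluorescent protein gate establishes that the constructs are expressed, but does not equalize their product.

The likeliest explanation is therefore real variation in SSEA-3 display within a polyclonal population. The next step is to stain live cells with anti-SSEA-3 and a fluorophore distinct from the reporters, then sort single cells positive for all reporters and strongly positive for surface antigen. Expand a dozen or two clones, compare them by flow cytometry at matched density, and bank those whose peak remains narrow over several passages. Some spread will persist with cell size and growth state, but it should be considerably smaller.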